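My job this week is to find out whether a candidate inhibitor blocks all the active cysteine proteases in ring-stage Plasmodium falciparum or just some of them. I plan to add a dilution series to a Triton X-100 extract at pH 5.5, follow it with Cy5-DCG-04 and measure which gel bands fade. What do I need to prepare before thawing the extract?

The probe needs attention first. Straight from DMSO, the ethyl ester tags proteins in ring extracts well beyond the few active cysteine proteases, and I could misread those bands as proteases that the candidate misses. I'll let it stand for 1 h in 10 mM NaOH with 10% DMSO, since that makes the labelling more specific, and then use it at 1 µM. One portion of extract will get 10 µM ALLN for 30 min before labelling. I'll judge the candidate solely on the bands that are lost in that lane.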